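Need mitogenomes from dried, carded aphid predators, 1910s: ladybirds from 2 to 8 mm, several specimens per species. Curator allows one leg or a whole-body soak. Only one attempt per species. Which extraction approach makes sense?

I'd soak the whole body, since one leg from a 2 mm ladybird is a poor bet for a single attempt. A leg is reasonable for the largest species if colour must be protected, as soaking can alter it.

Choose the cleanest, mould-free specimen, photograph it and release it from the card with a little water. Soak overnight at 37°C in 100 to 500 µl of mild lysis buffer with about 0.5 mg/ml proteinase K, then rinse in water and ethanol, dry and remount. Rehearse on expendable dried ladybirds and include a blank.

Use silica purification designed for short fragments and freeze half the extract as insurance. Build single-stranded libraries and shotgun sequence 5 to 10 million reads each. If mitochondrial coverage is thin, sequence deeper or use bait capture.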